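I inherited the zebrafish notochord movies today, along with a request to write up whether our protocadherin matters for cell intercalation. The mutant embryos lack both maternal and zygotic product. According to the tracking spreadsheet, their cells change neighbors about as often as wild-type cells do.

I cannot call it dispensable yet, because removing it everywhere might leave competing contacts evenly matched. I will transplant a few labeled mutant cells into wild-type hosts and classify each exchange by whether mutants are losing contact, gaining contact, or surrounding the group, separating single cells from pairs. Averaging across positions could conceal an effect. For each class, I will compare the fraction that fails with all-host groups and with full mutants. Support for this idea comes from fly retina, so the transplants must tell me whether fish behave similarly.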